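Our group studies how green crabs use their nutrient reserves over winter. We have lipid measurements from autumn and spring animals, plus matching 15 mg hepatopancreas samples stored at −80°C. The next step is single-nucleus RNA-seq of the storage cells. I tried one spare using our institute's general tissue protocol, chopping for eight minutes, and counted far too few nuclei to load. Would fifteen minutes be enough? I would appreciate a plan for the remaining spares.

Longer chopping could lower your count further, because you may be destroying nuclei that are already free. Check whether your buffer contains Tween-20 or another detergent. The equivalent organ in shrimp gives up its nuclei on thawing in buffer, after which detergent can wreck them. Adding inhibitors should not be expected to protect them.

For the next spare, omit detergent entirely. Put it, still frozen, into 1 mL of cold buffer containing roughly 75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Give it just 60 seconds with scissors, 30 with a P1000 and 30 with a P200. Go straight through 40 µm and then 20 µm strainers, rinsing with another 1 mL. Add 3 mL of the same salts containing 40 U/mL RNase inhibitor, pellet at 500 g for five minutes at 4°C, and take up in 300 µL of that wash.

I am extrapolating from qualitative shrimp evidence, so compare stained nuclei against your original preparation. Extend the chopping only if nuclei remain inside cells or tissue fragments.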